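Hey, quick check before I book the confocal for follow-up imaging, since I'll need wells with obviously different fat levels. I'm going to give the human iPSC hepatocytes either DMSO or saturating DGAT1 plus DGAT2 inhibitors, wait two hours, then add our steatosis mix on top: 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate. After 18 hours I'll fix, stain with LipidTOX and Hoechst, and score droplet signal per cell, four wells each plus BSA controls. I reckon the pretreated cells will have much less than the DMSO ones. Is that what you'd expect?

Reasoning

The droplets induced by this mix should be mostly triglyceride, made from the supplied fatty acids while ER stress hampers lipid export. DGAT1 and DGAT2 catalyse the final step, and blocking both removes the obvious escape of one compensating for the other. Two hours should be ample pretreatment, and since the mix goes on top, the inhibitors stay present throughout loading.

Could something else keep the stain bright? Neutral LipidTOX also sees cholesteryl esters, which hepatocytes can make without DGAT. But the mix supplies no extra cholesterol, so I would expect a residual signal rather than full replacement of the triglyceride. Droplets present before treatment may also persist, but both groups start with the same stores, and the BSA wells will show how far loading rises above that baseline.

Toxicity deserves a little more thought. The mix is rich in palmitate, thapsigargin adds stress, and blocking storage could make the fatty acids more damaging. Some cell loss is plausible. Still, the exposure is only 18 hours, the readout is per cell, and the Hoechst images will already show missing or condensed nuclei. Surviving cells would remain unable to make much triglyceride, so I don't see this erasing or reversing the difference. Four wells per group should be enough for an effect large enough to see by eye.

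So yes, I would expect much less droplet signal in the pretreated cells, probably near the BSA level though not zero. I am confident of the direction and somewhat less sure of the size, which depends on how strongly the DMSO wells load. I would run it as planned and book the confocal.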